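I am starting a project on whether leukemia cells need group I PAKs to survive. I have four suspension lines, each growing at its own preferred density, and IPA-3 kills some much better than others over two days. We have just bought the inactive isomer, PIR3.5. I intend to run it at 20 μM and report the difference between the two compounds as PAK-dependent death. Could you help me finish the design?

Hold off on that subtraction. It assumes shared side effects, yet in certain lines PIR3.5 is far deadlier than IPA-3.

First, give every line vehicle and each compound at 5, 10 and 20 μM, using one fixed density and your full incubation. Where PIR3.5 resembles vehicle, it argues against shared redox toxicity, although specificity remains unproven. Where it kills substantially, report that and drop the comparison, which cannot tell you how IPA-3 kills. A pass in one line never covers another.

Next, check exposure, since your resistant lines may accumulate less drug. After one hour, read unstained cells by flow cytometry (405 nm excitation, 450 nm emission). Relative concentration is (treated mean − untreated mean) / diameter³.

At two hours, blot phospho-PAK2 Ser141, phospho-cofilin Ser3 and their totals. Dephosphorylation and death at similar doses offer indirect support. Claim PAK dependence only if an unrelated inhibitor or genetic depletion lowers PAK activity comparably and also kills.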